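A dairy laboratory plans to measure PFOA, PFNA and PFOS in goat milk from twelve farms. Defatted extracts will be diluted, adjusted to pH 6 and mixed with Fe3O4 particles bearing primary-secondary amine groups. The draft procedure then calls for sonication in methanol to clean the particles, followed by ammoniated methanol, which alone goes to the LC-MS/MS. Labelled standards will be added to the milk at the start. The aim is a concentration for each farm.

**1. What does the cleaning step do to the analytes?**

It releases PFAS from the particles, so discarding it throws analyte away. Methanol, acetonitrile and acetone all do this without base. Replace the cleaning step and basic elution with 30 seconds of sonication in 2 mL of plain acetone per 20 mg of particles, and analyse that liquid. Plain methanol gives acceptable recovery for fewer compounds.

**2. Would a corrected recovery near 100% vindicate the draft?**

It would not. Labelled and native compounds are lost together, so their ratio can look right while the signal shrinks. For the same reason, good corrected recovery does not prove that acetone releases everything.

**3. What if the laboratory wants to retain its sequence?**

It should process spiked milk and a blank, saving the loading supernatant, wash and eluate, and adding labels only after collection. Each fraction is compared with the spike, scaled to the share of extract loaded. Large missing or unbound amounts must be traced first, and any fraction of solvent holding much must be analysed. For this survey, switch to acetone and analyse it.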